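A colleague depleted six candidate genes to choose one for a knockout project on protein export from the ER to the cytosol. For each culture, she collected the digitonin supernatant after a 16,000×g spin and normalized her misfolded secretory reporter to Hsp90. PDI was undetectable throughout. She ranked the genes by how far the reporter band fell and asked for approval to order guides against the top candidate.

The order should wait, because the ranking combines two processes. These supernatants hold both free reporter and reporter inside small vesicles, which an ER resident like PDI can miss. A knockdown that reduces ER-to-Golgi traffic could therefore come first without affecting retrotranslocation. Each band is only an upper bound on extracted free reporter.

Repeat the control and all six knockdowns, since the enclosed share may differ between them. Retain each low-speed pellet and a sample of supernatant, then ultracentrifuge the remainder (100,000×g, 30 minutes, 4°C). Verify that ERGIC-53 has been cleared and Hsp90 remains.

Test the supernatants from both spins with 0.3 mg/ml trypsin for an hour at 4°C. Reporter that survives unless Triton X-100 is added is enclosed.

Rank again using S / (S + P1 + P2), where S is the final supernatant and P1 and P2 are the pellets, all corrected for cell equivalents. Favor genes that lower this value, after confirming prior ER entry of the reporter and checking that faster degradation does not explain the drop.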